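In a network model that generates bursts by feeding back its own spikes, the spike-count distribution is part of the dynamics. Take a coupled generalized linear model with a saturating nonlinearity, adaptation and negative-binomial counts, fitted to a bursting cortical culture. Switching to Poisson sampling with unchanged parameters gives frequent, prolonged bursts. Refitting under Poisson gives very sparse bursting instead. Moving the fitted model into a standard Poisson simulator therefore changes its behaviour, and refitting does not restore it.

It is tempting to assume that the extra variance of negative-binomial counts mainly ignites bursts. In this model, however, the extra noise cuts bursts short by destabilizing the high-activity state. With that noise removed and the parameters unchanged, bursts still start readily but take longer to stop. How much adaptation or inhibition also contributes to ending them isn't established.

For mean count λ and shape r, negative-binomial variance is λ + λ²/r, whereas Poisson variance is λ. In quiet periods, when λ is well below r, the two samplers are nearly alike. During bursts, when λ exceeds r, negative-binomial variance is more than twice the Poisson value. Switching to Poisson thus removes noise mostly from inside bursts.

Use negative-binomial counts for both fitting and simulation, which reproduces recorded bursting better than either Poisson option. The match is partial: mean burst size, duration and interval run somewhat low, and closely paired bursts are missed. One workable setting is to fix r before fitting, near the per-electrode count separating quiet periods from bursts. An r of about 0.2 works when the median electrode averages about 0.04 spikes per 10 ms bin. Keep the saturating nonlinearity too, and judge the model by running it freely on its own spikes. Exponential versions track data one step ahead but largely fail to burst freely under either distribution.

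The sampler effect is known qualitatively, for models of unsorted spikes from a spontaneously bursting culture. Its size isn't established, nor is its reach to other preparations, sorted units, other bin widths, or in vivo or stimulus-driven networks. Poisson sampling is a close approximation if λ stays well below r throughout.

If you need Poisson sampling in another setting, run the same fitted model freely with each sampler over several seeds, keeping burst detection identical. See whether burst durations and intervals differ by more than the seed-to-seed spread.

By default, export the negative-binomial sampler and its r along with the fitted parameters. If those parameters are run with Poisson sampling, expect bursts to stay frequent and last longer.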